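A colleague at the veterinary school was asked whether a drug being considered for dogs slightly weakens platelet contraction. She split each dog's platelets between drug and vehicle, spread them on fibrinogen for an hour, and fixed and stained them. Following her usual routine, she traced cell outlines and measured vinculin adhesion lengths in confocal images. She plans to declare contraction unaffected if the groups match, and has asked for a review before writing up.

Matching groups would not support that conclusion. Platelets can lose around half their traction and still spread, align their actin and form adhesions of nearly normal length. Her routine suits near-complete myosin inhibition. Mild inhibition shows up as looser molecular packing, and remeasuring length with a sharper microscope would still miss it. I recommend the following.

First, prepare fresh coverslips, adding 3 µM blebbistatin as a benchmark. Stain and image all of a dog's conditions together with identical settings, since labelling differences can imitate packing differences.

Second, image phalloidin by STED at about 20 nm per pixel. Take profiles at right angles to bundles, subtract background and divide integrated intensity by width, always using full width at half maximum. Co-stain myosin IIA, apply a common segmentation threshold and record median cluster intensity per cell. Both readouts should drop if myosin is inhibited.

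Third, use separate coverslips for vinculin STORM with Alexa Fluor 647, keeping blinking correction constant. Run DBSCAN within adhesions, beginning with a 17 nm radius and a minimum of 15 points. Check these against localisation precision and background in controls, lock them, and verify that neighbouring values give the same answer. Report clusters per adhesion area, cluster area, localisations per cluster, and density as localisations divided by cluster area. Look for bigger, more thinly populated clusters, remembering that localisations are not molecules.

Fourth, retain adhesion length, spread area and actin alignment as controls. Ragged outlines, disordered actin or more nodules would point to stronger inhibition.

Finally, choose regions blind in roughly 20 to 50 cells per condition, average within each cell and compare summaries paired by dog.

These expectations rest on little evidence, and canine platelets need their own validation. A pilot should establish effect size and variation between dogs. Because packing reflects force only indirectly, she should confirm any weakening on micropost arrays.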